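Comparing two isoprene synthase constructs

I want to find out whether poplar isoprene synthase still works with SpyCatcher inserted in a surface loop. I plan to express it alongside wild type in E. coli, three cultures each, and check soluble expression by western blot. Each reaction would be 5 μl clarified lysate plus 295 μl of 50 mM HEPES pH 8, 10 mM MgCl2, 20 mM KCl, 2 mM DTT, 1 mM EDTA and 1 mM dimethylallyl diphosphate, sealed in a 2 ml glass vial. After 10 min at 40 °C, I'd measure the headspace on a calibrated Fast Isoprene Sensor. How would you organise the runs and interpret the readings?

I'll start with how much isoprene to expect. If 5 μl of lysate holds roughly 1 μg of synthase, that is about 15 pmol. At roughly 0.1–1 turnovers per second, ten minutes gives 1–10 nmol from 300 nmol of substrate, so depletion is slight. EDTA leaves about 9 mM magnesium, which is ample. The substrate may not saturate this enzyme, so I'm comparing rates at 1 mM rather than maximum rates.

Could background pass for activity? Dimethylallyl diphosphate releases some isoprene spontaneously, and E. coli makes traces. To rival wild type, though, roughly 0.3–3% of the substrate would have to become isoprene within ten minutes. At pH 8 with sixtyfold-diluted lysate, I'd expect much less. Background should matter only for a nearly dead construct, and an empty-vector lysate measures it.

What about the sensor's range and timing? Most isoprene enters the 1.7 ml headspace, giving roughly 15–150 ppm before dilution in the carrier gas. That is plenty, so I'd inject a small, fixed volume that keeps peaks within calibration. The enzyme keeps working until sampling, and each extra minute adds about 10%, so starts need staggering.

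I'd go ahead as planned. I'd match lysate protein concentrations, prewarm the buffer, start and seal vials a minute or two apart, and sample each once at exactly ten minutes, interleaving constructs with empty-vector and no-lysate blanks. A pilot at 5, 10 and 20 minutes and with half the lysate would confirm proportionality. I'd convert peak areas to nmol, subtract the empty-vector value, and divide by time and soluble full-length synthase from an unsaturated western. Signal clearly above background that scales with lysate means the insertion construct works, and its normalised ratio to wild type gives the activity retained. Low signal with a proportionately weak band indicates poor soluble expression, while low signal with a strong band indicates impaired function.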